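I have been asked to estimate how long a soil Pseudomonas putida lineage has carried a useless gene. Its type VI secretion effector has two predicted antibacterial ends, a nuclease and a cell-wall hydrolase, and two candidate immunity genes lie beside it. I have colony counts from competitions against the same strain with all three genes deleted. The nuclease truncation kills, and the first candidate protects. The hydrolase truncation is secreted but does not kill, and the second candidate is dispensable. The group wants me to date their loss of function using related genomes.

Every prey in these counts is the producer's own strain. Kin can resist a delivered, working domain even without its immunity gene, which would make both domain and gene look useless. Neither secretion blots nor catalytic mutants would expose that. Before dating a loss, I need to test for it in a second species.

First I'll express each domain separately in laboratory E. coli, adding a periplasmic signal peptide to the hydrolase and using the secretion domain alone as a control. Toxicity would show susceptibility, though not delivery.

The attacker matters just as much, because E. coli lacks immunity to its other effectors, and their killing would mask mine. I'll identify them by comparing wild-type and secretion-deficient secretomes, then delete them along with my effector, keeping immunity and structural genes. This strain must still secrete Hcp yet kill no more than a secretion-deficient mutant. Residual killing suggests a missed effector. If the deletions impair secretion, I'll inactivate the effectors catalytically instead.

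I'll give this attacker an empty vector, the full effector, or either truncation with the whole secretion domain. Alongside a secretion-deficient control, I'll verify that each construct is secreted and that the full effector restores killing.

Both E. coli and the deleted kin get an empty vector, either candidate, or both. Competitions start at four attackers per prey cell for four hours on agar, adjusted until the full effector clearly separates from the empty vector. I'll compare log counts within each species and assign a pair when only one candidate protects against a truncation.

If the hydrolase kills E. coli and the second candidate protects, there is no loss to date. If it kills neither prey, I'll try other species or conditions first. Nobody knows how common such kin resistance is, so the dating waits for these plates.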